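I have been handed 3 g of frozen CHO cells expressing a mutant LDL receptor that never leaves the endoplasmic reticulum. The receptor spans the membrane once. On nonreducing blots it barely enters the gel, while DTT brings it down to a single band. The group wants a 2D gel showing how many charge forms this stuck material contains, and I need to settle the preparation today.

The usual move would be to scrub the pellet with Triton X-100, as if it held inclusion bodies, but that could cost me the receptor. Aggregates sitting in a membrane can grow in non-ionic detergent, probably because their bared transmembrane segments stick together. They may then resist focusing buffer and end up in the pellet I would normally discard. So my membranes will meet no detergent until they meet the full reducing mixture.

Starting with 1 g of cells, I will do the following.

1. I will lyse mechanically in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, then preclear for 5 minutes at just 800 × g, since a hard spin could remove aggregates.
2. I will collect membranes at 16,000 × g for 45 minutes at 4°C. Any rinse will be 1 mL of that same buffer, followed by another spin.
3. I will drain the pellet and mix it for an hour at room temperature in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine here, and the disulfides make DTT indispensable.
4. I will spin at 16,000 × g for 45 minutes at 20°C, save both fractions, and bring the supernatant to 0.5% ampholytes for focusing.
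5. I will boil the pellet in 4% SDS with DTT and blot equal proportions of each fraction. Recovery is the supernatant signal divided by the sum of both signals.

This precaution rests on limited, qualitative evidence from yeast, so in CHO cells I should check any wash against an unwashed aliquot. Should a Triton-washed portion refuse to dissolve, I can use it for reducing SDS-PAGE and start over with fresh membranes. I must also blot the 2D gel, because a dissolved receptor can still fail to focus.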